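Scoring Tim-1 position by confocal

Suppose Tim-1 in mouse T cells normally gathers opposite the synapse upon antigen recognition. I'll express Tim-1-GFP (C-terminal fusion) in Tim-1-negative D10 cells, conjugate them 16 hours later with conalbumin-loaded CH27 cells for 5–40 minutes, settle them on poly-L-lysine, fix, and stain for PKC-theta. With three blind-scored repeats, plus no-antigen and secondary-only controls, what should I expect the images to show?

Tim-1-GFP reports the receptor's position directly, while PKC-theta concentrates at the centre of a productive synapse and so defines the axis for scoring. The tag sits on the cytoplasmic end, leaving the ligand-binding domain and membrane anchor intact. Could it still misdirect Tim-1? That would chiefly require masking a motif that needs a free C-terminus. Tim-1's known signalling tyrosine is internal, such fusions are usually tolerated, and GFP has no tendency of its own to seek the distal pole, so there is little reason to expect a different pattern.

You should therefore see PKC-theta focused at the CH27 contact and Tim-1-GFP gathered on the far side of the D10 cell in most antigen-specific conjugates. The earliest conjugates may be less completely polarised, and some intracellular GFP is normal after transfection. Without antigen, expect fewer conjugates, diffuse PKC-theta and no consistent orientation of Tim-1 relative to the contact. Secondary-only samples should retain GFP but show only background in the PKC-theta channel. Blind scoring should give a clearly higher distal fraction with antigen.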